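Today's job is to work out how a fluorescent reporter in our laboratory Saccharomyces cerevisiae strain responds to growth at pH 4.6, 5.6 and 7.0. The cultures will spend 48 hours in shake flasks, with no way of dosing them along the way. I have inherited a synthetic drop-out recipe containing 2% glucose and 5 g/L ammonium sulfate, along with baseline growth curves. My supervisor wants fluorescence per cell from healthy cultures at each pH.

If I simply adjust the inherited recipe, all three cultures will slide toward pH 3 to 4. Switching wholly to urea would push pH upward and could slow growth badly. Heavy buffering is no better, because at pH 7 even about 35 mM citrate-phosphate causes a long lag, which I might mistake for an effect of pH. Tris at 100 mM would slow the cells and still fail to hold ammonium medium.

The key is therefore to supply both nitrogen sources, letting their effects mostly cancel so that very little buffer is needed.

1. For each liter, I will dissolve 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, our drop-out mix and 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate.
2. I will add Na₂HPO₄ and citric acid at 9.4 and 5.3 mM for pH 4.6, at 11.6 and 4.2 mM for pH 5.6, and at 16.5 and 1.8 mM for pH 7.0. Each mM takes 1 mL of 1 M stock per liter. The acidic cultures would tolerate five times as much, but a fair comparison needs the same light strength throughout.
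3. I will check each finished medium, correct its pH with either stock and filter it, since autoclaving decomposes urea.
4. I will pilot these in our own flasks beside the ordinary unbuffered medium, comparing lag, growth rate and final density. I will measure supernatant pH at inoculation, midway and at harvest.

I expect losses of about 0.1–0.4 units in the acidic flasks and 0.3–0.5 in the neutral ones, so I will report measured pH alongside fluorescence. A longer lag means I should reduce the buffer. If the neutral culture drops too far, I can try starting slightly higher or increasing the urea share, though neither fix is tested. Few strains have been checked, and drift varies between batches, so new stocks will need another check.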